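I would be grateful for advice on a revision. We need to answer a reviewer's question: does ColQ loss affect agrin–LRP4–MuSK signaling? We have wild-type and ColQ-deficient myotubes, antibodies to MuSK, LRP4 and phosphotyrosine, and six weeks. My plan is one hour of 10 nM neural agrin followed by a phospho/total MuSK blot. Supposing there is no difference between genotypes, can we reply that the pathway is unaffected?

No, that reply would miss a real difference. In culture, ColQ-deficient myotubes have normal total MuSK but approximately 40% less at the plasma membrane, the only place agrin can reach it. Their phospho/total looks normal under your conditions, yet phosphorylation calculated per surface receptor is substantially higher. The essential addition is a surface measurement.

1. Differentiate two sets of dishes per genotype side by side. Use one for your planned agrin treatment and blot.
2. Leave the other unstimulated, so that activation-driven internalization cannot distort the starting pool. Label the intact myotubes with a membrane-impermeable biotinylation reagent.
3. Lyse, retain an input sample, and isolate biotinylated proteins on streptavidin beads.
4. Probe the bead fraction for MuSK and LRP4, normalizing both to transferrin receptor. Probe the input for total MuSK.
5. Convert each measurement to a proportion of wild type. Having verified that total MuSK is unchanged, divide phospho/total by surface MuSK.
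6. Present the overall ratio, surface levels and corrected index in adjacent panels. Keep the overall ratio prominent, because agrin-induced acetylcholine receptor clustering is slightly reduced without ColQ and lies closer to that value.

The reviewer may well ask why the overall ratio holds steady. Most likely, fewer receptors are exposed and each is more strongly activated, so the two changes almost offset each other. It is also possible that another difference between the lines sets phosphorylation, such as the supply of LRP4, which is about doubled on the deficient surface. Describe that rise as a difference between lines, since restoring ColQ does not reverse it. You need not choose between these explanations, as the experiments and reporting are the same under both.

Run both sets of dishes and, if your blots follow this pattern, tell the reviewer that overall MuSK phosphorylation is preserved, surface MuSK is reduced, and calculated phosphorylation per surface receptor is increased.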